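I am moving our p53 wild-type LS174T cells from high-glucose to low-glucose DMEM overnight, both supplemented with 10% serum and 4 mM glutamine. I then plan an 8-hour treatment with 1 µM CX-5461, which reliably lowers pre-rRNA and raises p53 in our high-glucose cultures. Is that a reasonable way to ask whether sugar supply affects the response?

Go ahead with 1 µM, and compare each treated culture with vehicle in the same medium. That dose can stop lowering pre-rRNA and raising p53 when glutamine is scarce, which calls for titrating towards 10 µM. Both of your media contain 4 mM glutamine, and withdrawing glucose alone does not produce that resistance, so you have no reason to escalate. Harvest at 8 hours, measure pre-rRNA and p53 as you normally do, and compare the fold changes between the two glucose levels.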